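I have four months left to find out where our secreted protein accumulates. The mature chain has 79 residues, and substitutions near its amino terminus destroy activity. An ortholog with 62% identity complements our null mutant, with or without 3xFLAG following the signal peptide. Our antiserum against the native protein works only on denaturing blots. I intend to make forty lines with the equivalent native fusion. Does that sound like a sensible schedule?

Complementation data show that two proteins can do the same job, but leave open whether they tolerate the same tag. You would be adding about 22 mostly charged residues beside a sensitive region, so all forty lines could be inactive. No identity cutoff is known to make that transfer safe.

Spend the first stretch on variety. Make the intended fusion, a single Strep version and a C-terminal version together, and keep the tagged ortholog growing. Quantify rescue in a handful of lines each, using wild type, the null and the untagged complement as references. Check export and band size as well, remembering that correct delivery cannot demonstrate activity. Expand only a construct that rescues, and drop any that is repeatedly secreted intact without effect.

Start fractionating wild-type material now, because your antiserum is adequate for that. Probe compartment markers and an intracellular protein to detect rupture. Should every native fusion fail, you can still finish with images of the functional ortholog, declared as a stand-in and checked against those blots.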